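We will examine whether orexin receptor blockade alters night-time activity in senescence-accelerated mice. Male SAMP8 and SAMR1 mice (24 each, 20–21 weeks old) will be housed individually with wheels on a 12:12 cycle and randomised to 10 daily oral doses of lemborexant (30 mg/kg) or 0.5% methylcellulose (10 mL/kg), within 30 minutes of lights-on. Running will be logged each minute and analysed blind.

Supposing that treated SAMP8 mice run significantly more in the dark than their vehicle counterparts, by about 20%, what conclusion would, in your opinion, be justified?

You could conclude that lemborexant, given daily at the start of the rest period, increases dark-phase wheel running in male SAMP8 mice by about 20% relative to vehicle under this regimen.

Randomisation, a concurrent vehicle group and blind analysis of automatically logged data support that causal reading. Handling and gavage at lights-on will rouse mice as they are settling to sleep, which could alter their later running. To create the difference, however, the procedure would have to differ between groups, and both receive the same handling and volume at the same time. The disturbance is also brief and comes about 12 hours before darkness. Treated mice may settle faster afterwards, but that would itself be an action of the drug. The dosing procedure therefore does not undermine the comparison.

The direction of the effect is biologically sensible. An orexin antagonist given at lights-on should promote sleep mainly during the following hours, with its effect waning towards the active period. Better rest followed by more running is a reasonable explanation, although wheel counts do not measure sleep itself.

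Report the difference with its confidence interval, using the mouse as the unit of analysis, with 12 per group if allocation is equal. Show light-phase and total running alongside it so that readers can see whether activity was added or redistributed, and use the strain-by-treatment interaction to assess whether SAMP8 mice respond differently from SAMR1.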